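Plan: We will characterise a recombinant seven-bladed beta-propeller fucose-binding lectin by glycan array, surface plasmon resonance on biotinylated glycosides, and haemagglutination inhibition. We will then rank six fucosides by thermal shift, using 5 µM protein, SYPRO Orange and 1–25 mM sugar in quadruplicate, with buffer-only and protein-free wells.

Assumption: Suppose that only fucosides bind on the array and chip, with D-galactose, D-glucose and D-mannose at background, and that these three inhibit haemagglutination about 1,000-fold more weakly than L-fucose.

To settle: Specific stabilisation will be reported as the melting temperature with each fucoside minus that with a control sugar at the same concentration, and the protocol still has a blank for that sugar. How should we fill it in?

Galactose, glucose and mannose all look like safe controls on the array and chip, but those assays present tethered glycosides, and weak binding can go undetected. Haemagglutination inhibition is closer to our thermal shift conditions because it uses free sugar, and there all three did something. But does weak inhibition mean weak binding everywhere on the protein? It measures competition only at the sites that hold red cells. A propeller with seven blades has room for another class of pocket, and if that pocket buries the anomeric hydroxyl, it would reject tethered glycosides too. All three assays could therefore miss a site that free galactose, glucose or mannose fills at 25 mM. Binding there could raise the melting temperature. Subtracting that shift would preserve the order of our fucosides but understate the specific stabilisation of every one.

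We should leave the blank open until we have run one preliminary plate. We will melt the lectin with each of the three hexoses and with dissimilar sugars, such as sucrose and trehalose, across 1 to 25 mM, comparing each with protein in buffer alone. General solvent effects should be small and roughly linear, whereas a larger, curving response peculiar to certain sugars would suggest binding. We will enter a sugar that stays close to buffer throughout, and if none does, report shifts against buffer instead.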